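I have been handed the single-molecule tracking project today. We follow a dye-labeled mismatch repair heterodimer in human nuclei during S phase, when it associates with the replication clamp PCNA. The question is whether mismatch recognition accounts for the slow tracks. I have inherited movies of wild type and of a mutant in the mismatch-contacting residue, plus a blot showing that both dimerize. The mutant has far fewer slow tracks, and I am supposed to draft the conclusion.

A quick write-up would assign every missing slow track to mismatch recognition, although weaker binding to chromatin-loaded PCNA could produce the same movies. Tracking tells me that a molecule has paused without telling me what holds it. The dimer blot only establishes that the subunits still find each other.

So I need a partner measurement before I write anything. I will pull down both dimers through the unmutated subunit from matched S-phase cells, blot for endogenous PCNA, and divide that signal by the amount of dimer recovered. I will repeat this with independent preparations. If the mutant carries less PCNA, I need another substitution that spares the contact.

I also have no evidence that our construct has lost mismatch recognition. I will compare its binding to mismatched DNA and its repair activity with wild type, and do likewise for any replacement. Otherwise, unchanged tracks could simply reflect a working site.

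Then I can compare slow fractions, ideally with two validated mutants. If they disagree, I will suspect another defect in the one that shifted.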